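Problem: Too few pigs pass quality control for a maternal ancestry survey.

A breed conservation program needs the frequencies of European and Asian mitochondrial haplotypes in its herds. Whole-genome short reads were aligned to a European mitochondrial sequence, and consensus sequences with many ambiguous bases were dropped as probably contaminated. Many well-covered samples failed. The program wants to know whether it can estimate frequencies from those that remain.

Likely cause: A reference from another deep lineage can inflate mixed and missing sites, even with high coverage, strict mapping quality and a 15% allele threshold. Your filter may be selectively removing Asian haplotypes, which would understate their frequency.

Fix: Restore the rejected pigs and rebuild every consensus against its own lineage's reference before filtering. Assign lineages with a coding-region tree from the existing alignments. For each lineage, select a complete sequence near its root, without gaps or suspicious mutations. Run all pigs against each sequence separately under the same settings. Higher mixed and missing counts on the opposite reference, in both lineages, support the diagnosis.

Using matched alignments only, set a limit for each count at the upper quartile plus 1.5 times the interquartile range. Share limits between lineages only where their distributions agree. Drop pigs above either limit, then calculate haplotype frequencies.

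If failures persist: Contamination and nuclear copies of mitochondrial DNA remain possible. How many samples remapping will recover is not well established, so compare each lineage's pass rate before and after.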